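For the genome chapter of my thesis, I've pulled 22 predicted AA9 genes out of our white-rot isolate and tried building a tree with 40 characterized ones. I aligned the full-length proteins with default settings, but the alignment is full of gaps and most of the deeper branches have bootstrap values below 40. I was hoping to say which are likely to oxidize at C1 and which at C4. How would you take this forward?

I would rebuild the tree from catalytic domains only. Signal peptides, linkers and binding modules are probably causing most of the gaps, although deep AA9 branches often remain weak even with a good alignment.

1. Check the gene models. Use SignalP to confirm that each mature protein starts with the copper-binding histidine, then look for the second histidine and axial tyrosine. Inspect oddities for intron errors, and set aside true variants with arginine at position one.
2. Cut all sequences from that first histidine to the end of the catalytic domain, guided by dbCAN or InterPro. Record the binding modules separately.
3. Align with MAFFT L-INS-i and check that the copper ligands line up. Remove only very gappy columns, such as those with over 80% gaps, since the loops carry useful information.
4. Run IQ-TREE with model selection and 1,000 replicates each of ultrafast bootstrap and SH-aLRT. Trust clades reaching 95 and 80, respectively, and collapse weak branches.
5. Label your references as C1, C4 or mixed from the original papers, checking that the methods could detect C4 products. Add characterized basidiomycete enzymes if your set is mostly from ascomycetes.

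You do not need a resolved backbone to make predictions. Call a protein likely C1, C4 or mixed when it falls in a supported clade whose characterized members agree, and leave the rest unassigned. Report the nearest characterized relative, percentage identity and clade support for each gene.

If the alignment remains poor, use AlphaFold models to guide it, or build separate trees for the clear subgroups. Comparing substrate-binding loops in those models can strengthen an assignment, but neither loops nor phylogeny predict regioselectivity perfectly, and C4 versus mixed is particularly uncertain.

Predictions are enough for a genome chapter. If a later claim depends on one, express that enzyme with its native N-terminus and analyse its products from phosphoric acid swollen cellulose by HPAEC-PAD.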